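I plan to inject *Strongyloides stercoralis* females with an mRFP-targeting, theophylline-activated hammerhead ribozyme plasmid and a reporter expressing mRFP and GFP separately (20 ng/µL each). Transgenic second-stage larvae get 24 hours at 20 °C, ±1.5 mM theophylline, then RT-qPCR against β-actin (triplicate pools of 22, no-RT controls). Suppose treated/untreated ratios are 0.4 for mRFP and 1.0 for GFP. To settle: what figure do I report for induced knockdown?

The obvious figure is 60% knockdown, since treated larvae retain 0.4 of the untreated mRFP transcript level. Normalising to GFP gives the same result, because 0.4 divided by 1.0 is still 0.4.

What could undo this is the theophylline itself. A day at 1.5 mM might stress the larvae or depress transgene expression, lowering mRFP without any ribozyme cleavage. But GFP comes from the same reporter, in the same larvae, under the same exposure. A general fall in reporter expression should pull it down too, and a shift in β-actin would move both ratios together. GFP has not moved. Any effect of the drug on fluorescence is irrelevant to the ratio, because the measurement is of RNA. To mimic this result, theophylline would have to remove more than half of the mRFP message while sparing GFP entirely, and nothing here suggests such selectivity apart from the ribozyme designed to provide it.

The comparison is with uninduced larvae that also carry the ribozyme, so it measures the additional knockdown on induction, which is the quantity wanted. Provided the no-RT controls are clean, I will calculate the uncertainty from the three pools per condition on the ΔCt scale and convert it back to a percentage.

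The straightforward reading holds. I will report about 60% theophylline-induced knockdown of mRFP mRNA after 24 hours, normalised to β-actin and relative to untreated transgenic larvae, with GFP unchanged.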